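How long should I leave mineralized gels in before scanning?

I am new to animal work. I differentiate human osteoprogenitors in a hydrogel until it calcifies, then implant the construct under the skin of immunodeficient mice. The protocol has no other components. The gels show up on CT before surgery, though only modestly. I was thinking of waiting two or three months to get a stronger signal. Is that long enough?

Most people would wait, expecting the first deposits to seed more, but waiting can cost you the whole signal. You list no BMP-2 or other osteoinductive factor. Without one, mineral in these gels may be detectable through week 3 and mostly gone from around week 5.

Scan weekly for the first three weeks and harvest by the third. If you need months, include BMP-2 at surgery, accepting that host cells may make some of the resulting bone. When papers show late growth, check whether they used it.

For a brighter start, supplement the first three days of induction with supersaturated calcium and phosphate. That helps visibility but does not ensure persistence, and some mineral may be chemically precipitated.

These dates are only lightly supported, so test your own gels in a few mice, scanning weekly to week 5. Keep the threshold fixed and calibrate against a hydroxyapatite phantom. Track mineralized volume × mean mineral density as a fraction of each implant's baseline. Harvest before that fraction drops much, and verify the mineral in sections.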